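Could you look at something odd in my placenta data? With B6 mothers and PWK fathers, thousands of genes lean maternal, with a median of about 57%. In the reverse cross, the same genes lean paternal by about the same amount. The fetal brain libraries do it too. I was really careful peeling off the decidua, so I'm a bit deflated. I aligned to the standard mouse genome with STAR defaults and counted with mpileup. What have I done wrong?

This looks like reference mapping bias, and your dissection is probably fine. The favoured allele is B6 in both crosses, whereas decidua would push both towards the mother and wouldn't affect fetal brain. The standard genome is B6, so PWK reads carry more mismatches and align less often. You can fix this with the reads you have.

1. Download the PWK/PhJ variants from the Mouse Genomes Project, matching your genome build, and keep high-confidence homozygous SNPs.
2. Make an N-masked genome with SNPsplit and rebuild the STAR index.
3. Realign with --alignEndsType EndToEnd and --outSAMattributes NH HI NM MD, trimming adapters first and keeping unique alignments.
4. Assign reads with SNPsplit and count with featureCounts, so each fragment counts once. If you keep mpileup, use -B, because its base quality adjustment can add reference bias.
5. Replot the autosomal B6 fraction. The median should be close to 50% in both crosses.

If a skew remains, drop SNPs near indels, then try STAR's WASP filtering or alignment to both parental genomes. Some genes will still favour one strain through real regulatory differences, so call imprinting only where the bias follows the parent in both directions. Once the mapping is fixed, any maternal lean shared by both crosses and confined to placenta gives you an estimate of residual maternal tissue.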